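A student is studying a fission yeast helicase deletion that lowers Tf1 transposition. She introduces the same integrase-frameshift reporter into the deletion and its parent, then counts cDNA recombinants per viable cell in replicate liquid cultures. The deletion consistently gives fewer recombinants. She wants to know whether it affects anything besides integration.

**1. When does a frameshift give the wrong baseline?**

It misleads when the host mutant carries intact integrase. The protein promotes recombination without catalysis, so such a mutant must be compared with stable, catalytically dead integrase. That reference gives roughly two-thirds of wild-type recombination, and the frameshift sits about a third below it.

**2. Which comparison should she make here?**

Both her strains carry the frameshift, so neither receives any contribution from integrase protein. The parent is already the matched control, and Tf1 can make cDNA without integrase. She should simply divide the deletion's frequency by the parent's and use the replicates to judge whether the ratio is below one. No active-site baseline is needed.

**3. What does a reliably lower ratio mean?**

The deletion affects something besides integration, because integrase-mediated insertion is absent from both strains. Expression, reverse transcription, nuclear import and recombination itself are all possibilities. Measuring Gag and blotting for mature cDNA will narrow them down, although total cDNA does not reveal nuclear delivery. An additional integration defect remains possible.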